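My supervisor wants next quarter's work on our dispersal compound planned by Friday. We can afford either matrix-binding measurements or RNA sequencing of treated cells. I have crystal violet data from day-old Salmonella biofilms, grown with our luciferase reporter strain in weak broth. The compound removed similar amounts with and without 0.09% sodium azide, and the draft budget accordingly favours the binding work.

Matching losses can arise because the compound needs no cellular help, or because the cells kept working in both groups. Our azide was only at preservative strength, while quieting such a biofilm may require something like 6% (w/v) for 2 hours. I cannot allocate the money yet.

Since that figure has little behind it, I will first follow luminescence overnight, at 15-minute intervals, across 0.5–10% azide and broth alone. The lowest concentration and shortest wait that give sustained background become my pretreatment. These are potentially deadly amounts, which means hood weighing and thorough rinsing before acidic destaining.

Then I will cross compound or vehicle with continued or withdrawn azide, watching a sister plate for returning light. At 2 and 4 hours, I will calculate blank-corrected staining as a percentage of matched vehicle and verify that azide itself removes nothing.

If dispersal persists in silent films, I will fund binding measurements. If it disappears and comes back after withdrawal, sequencing makes more sense. If neither group disperses, I must check viability and retest on unexposed films.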